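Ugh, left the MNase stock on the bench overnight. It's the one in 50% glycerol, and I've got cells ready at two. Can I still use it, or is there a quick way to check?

Yes, it's very likely fine. MNase is a sturdy enzyme, and one night at room temperature in 50% glycerol should cost little activity. Put it back at −20 °C and plan on your usual dose.

If the cells are precious, you can check in about 90 minutes:

1. Take spare nuclei in your usual digestion buffer, including calcium, and set up half, normal and double doses, plus a tube without enzyme. Add a normal dose of another stock if you can borrow one.
2. Digest for your usual time, typically 5–10 minutes at 37 °C, and stop with excess EDTA or EGTA.
3. Treat with SDS and proteinase K for 20–30 minutes at 55 °C, clean up on a column and run on 1.5–2% agarose.
4. Use whichever dose reproduces your usual ladder.

Without spare nuclei, digest about 1 µg of plasmid or genomic DNA for ten minutes beside an untreated control. Loss of the intact DNA shows that the enzyme is active, though it won't reveal a modest drop.

If there's no time, split the real sample between normal and double doses, stop both, and choose after seeing the gel. Should both look weak, check the calcium before replacing the stock. Afterwards, make a few small aliquots so that only one is ever out.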